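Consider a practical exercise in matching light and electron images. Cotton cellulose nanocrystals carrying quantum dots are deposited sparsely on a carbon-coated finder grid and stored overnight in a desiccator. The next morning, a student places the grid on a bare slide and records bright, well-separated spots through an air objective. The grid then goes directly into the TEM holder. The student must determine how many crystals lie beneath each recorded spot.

Correlation can fail when a grid is photographed wet and then dries, because the retreating water moves and clusters the crystals. Depositing them in 1% gelatin guards against that. Here, however, drying finished before the first image, the label remained bright, and nothing rewetted the grid. The recorded positions are already final, so gelatin is unnecessary.

Proceed in the ordinary way. Find each square by its markings, align the images using landmarks, and confirm the pattern of nearby particles. Then count the crystals at each spot in the electron image.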